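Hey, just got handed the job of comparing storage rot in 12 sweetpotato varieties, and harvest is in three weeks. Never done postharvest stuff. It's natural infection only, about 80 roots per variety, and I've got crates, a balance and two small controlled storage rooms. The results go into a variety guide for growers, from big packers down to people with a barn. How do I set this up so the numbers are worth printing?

Run one room like a packer's store, at 13 to 15°C and 85 to 90% humidity, and the other like a local barn, because rankings may change. First cure the packer half at 29°C and 85 to 90% humidity for five to seven days, and cure the rest as small growers do. Test both rooms with loggers now.

Harvest everything together, handle it identically and keep sound, unwashed, marketable roots. Give each variety four crates of ten per room, keeping field replicates separate, with one crate randomly placed in each shelf block. Make sure a familiar variety is included.

Weigh at harvest, after curing and monthly for six months. Count rotten, sprouted and marketable roots, adding a check at two weeks for soft rot. Weigh and remove rotten roots, keeping them in the cumulative count, and have a clinic identify typical ones. Finally, cut the survivors open for hidden decay.

Analyse with crates as replicates, comparing varieties within each room. Forty roots will only separate large differences, so print broad ratings beside the percentages and label them provisional until a second season. If little rots, that doesn't prove resistance. If you can't mimic a barn, use a real one with a logger.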